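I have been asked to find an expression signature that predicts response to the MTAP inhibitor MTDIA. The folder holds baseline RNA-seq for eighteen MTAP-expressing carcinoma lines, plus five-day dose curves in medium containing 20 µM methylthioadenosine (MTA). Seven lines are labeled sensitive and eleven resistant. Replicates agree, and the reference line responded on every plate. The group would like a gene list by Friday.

My gene list will inherit any errors in those labels, and so far "resistant" only means unaffected by day five. A line that looks untouched then can reach a nanomolar IC50 by day 12, possibly because it initially compensates by making more MTAP. The reference line cannot tell me how long the others need. I could end up with a signature of response speed.

I'll relabel the eleven as unresolved and request at least 12 days of treatment for the panel. We need a wide MTDIA series from about 1 nM, crossed with 0, 10 and 20 µM MTA, with medium and compounds renewed every 48 hours. Counting and replating on days 4, 8 and 12 will keep controls growing. After correcting for discarded cells, I'll divide each count by its matching MTA-only control and find the dose giving 0.5. If that dose is still dropping, we continue.

Only lines that stay flat throughout will enter my resistant group. The evidence for twelve days comes from a few prostate lines, so our own curves must settle the endpoint. Friday will have to move.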